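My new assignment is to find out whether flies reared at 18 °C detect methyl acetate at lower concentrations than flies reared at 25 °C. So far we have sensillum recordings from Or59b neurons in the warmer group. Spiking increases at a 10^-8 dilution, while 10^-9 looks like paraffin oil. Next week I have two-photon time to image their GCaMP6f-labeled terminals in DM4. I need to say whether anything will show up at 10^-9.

Ordinarily I would take spikes as the truth and expect a blank image, but that ignores how few neurons the electrodes sampled. DM4 combines dozens of axons on each puff, enough to expose an increment that our cell average misses.

I'll estimate that increment, Δr, from the dose-response curve, keeping within the confidence interval at 10^-9. Then I'll measure the across-trial standard deviation of firing rate, σ, count labeled axons, N, and compute d′ = Δr√N/σ. Forty axons would buy at most about sixfold over one, before shared fluctuations and microscope noise.

My bet is a small, detectable signal. There is little direct evidence on how far thresholds shift, so I'll run 10^-11 through 10^-7. I'll average whole-DM4 ΔF/F per fly, look for graded responses above oil, and try confirming them in projection neurons.

A brighter signal in cool-reared flies won't prove greater sensitivity. Cool development can boost terminal calcium, probably through more and larger synapses, without detectably altering firing. I need spike dose-response curves at both rearing temperatures before interpreting it.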